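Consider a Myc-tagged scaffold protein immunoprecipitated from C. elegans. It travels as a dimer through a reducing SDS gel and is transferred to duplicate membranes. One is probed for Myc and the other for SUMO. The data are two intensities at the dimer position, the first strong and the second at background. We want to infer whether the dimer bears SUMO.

An antibody reports only epitopes it can reach. Schematically,

signal ∝ amount of protein × fraction modified × epitope accessibility.

Reading zero signal as zero modification assumes that SDS exposed everything. A surviving dimer puts that assumption in doubt. Accessibility also differs between epitopes, so Myc can be exposed while SUMO is covered.

It follows that we must raise accessibility by separating the subunits. Prepare beads with NEM to conserve SUMO, retain a routine portion, and incubate equal portions extensively in reducing 2× SDS loading buffer. Tentatively, sample 5–60 minutes at 95°C.

The amount of protein must also be conserved. Hence choose the mildest nearly complete dissociation, requiring monomer to rise as dimer falls.

Now probe routine and dissociated portions together with both antibodies. Heating cannot attach SUMO, so new SUMO signal matching a Myc band, roughly 15–20 kDa above the monomer per SUMO, suggests previously covered epitopes.

Experimental support is narrow, so verify positives with SUMO protease and negatives with a SUMO-positive control. Because accessibility remains unmeasured, the fraction modified cannot be calculated.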